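Does your control remove only what you think it removes? The gene regulator YAP is often mutated to detach it from its partner TEAD. The mutation also loosens its hold on another partner, SRF, so responses vanish that never needed TEAD. Any intervention on a shared part risks this misattribution.

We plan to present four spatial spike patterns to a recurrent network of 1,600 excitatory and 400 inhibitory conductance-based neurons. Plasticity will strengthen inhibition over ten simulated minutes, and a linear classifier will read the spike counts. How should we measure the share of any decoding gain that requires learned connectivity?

The tempting choice, shuffling, acts on a shared part too. As YAP's surface serves two partners, the weights both carry structure and restrain each cell's firing. Scrambling probably upsets that restraint, exaggerating the need for structure. A collapse therefore proves no such need, and random wiring with the right balance can do almost as well as learning.

1. Calculate g, the inhibition-to-excitation ratio, using mean peak conductance × decay time × driving force at rest for each type.
2. Draw new weights from the initial distribution, multiply inhibition by g_trained/g_initial, and disable plasticity.
3. Confirm that rates, irregularity and correlations resemble the trained network's.
4. Retrain all readouts. From held-out accuracies across seeds, report (trained − matched)/(trained − initial) as the share that balance leaves unexplained.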